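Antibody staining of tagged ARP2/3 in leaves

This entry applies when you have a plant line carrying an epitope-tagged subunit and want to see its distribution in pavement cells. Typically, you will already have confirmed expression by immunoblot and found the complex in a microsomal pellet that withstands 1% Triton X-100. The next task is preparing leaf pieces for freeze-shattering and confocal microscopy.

1. Before aldehydes, incubate for 20 minutes with freshly diluted 400 µM MBS crosslinker and 0.05% Triton in 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, pH 6.9. Otherwise, even ARP2/3 that resists Triton in microsomes can wash out.
2. Continue anchoring for one hour in the same buffer and detergent with 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
3. Wash, shatter and permeabilize with 0.1% Triton, which is now tolerated. Saponin alone is unvalidated.
4. Include an MBS-free control, because the evidence is only qualitative.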